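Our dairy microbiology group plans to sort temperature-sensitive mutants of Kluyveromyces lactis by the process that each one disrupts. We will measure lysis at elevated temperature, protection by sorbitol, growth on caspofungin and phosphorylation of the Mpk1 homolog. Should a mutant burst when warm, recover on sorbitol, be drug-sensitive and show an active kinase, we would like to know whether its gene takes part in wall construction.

Whether a yeast cell stays intact depends on both its wall and the load on that wall. Internal solutes draw water in, and external sorbitol opposes them. Rescue can therefore occur whether the trouble began in the wall or in the cytoplasm. Drug sensitivity and kinase activity likewise reveal stress without locating its source.

The second route is established in diploid Saccharomyces cerevisiae S288c lacking RGC1 and RGC2. Retained glycerol causes all these phenotypes there, most likely by increasing pressure. Its relevance to K. lactis is unproven, so use the following as a starting point and check the controls in your species.

1. Measure the solute first. Collect unstressed log-phase cells from YPD, remove the medium and assay an extract. Calculate glycerol per unit of cells as the amount recovered divided by (A600 × milliliters harvested).

2. Express this relative to the K. lactis parent. Run S. cerevisiae fps1Δ and its own wild type to confirm that your procedure detects an excess.

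3. Measure digestibility separately. Resuspend washed cells grown at 30°C in water at A600 near 0.7, and add Zymolyase 20T to 150 µg/ml. Check that this dose gives a readable decline in your parent strain. At each time, divide the fraction of starting A600 left with enzyme by the fraction left without it. A value above the parent's means slower digestion, as seen in the rgc mutant, and does not establish a stronger wall.

4. If glycerol is several times normal, test its role by blocking synthesis. S. cerevisiae requires deletion of both GPD1 and GPD2, so remove every counterpart in your species and verify that glycerol falls. Repeat the lysis, caspofungin and kinase assays.

5. Apply the same block to a known K. lactis wall mutant, which might also benefit.

File mutants with high glycerol and specific rescue under glycerol handling. Send those with normal glycerol on to wall and signaling analysis.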